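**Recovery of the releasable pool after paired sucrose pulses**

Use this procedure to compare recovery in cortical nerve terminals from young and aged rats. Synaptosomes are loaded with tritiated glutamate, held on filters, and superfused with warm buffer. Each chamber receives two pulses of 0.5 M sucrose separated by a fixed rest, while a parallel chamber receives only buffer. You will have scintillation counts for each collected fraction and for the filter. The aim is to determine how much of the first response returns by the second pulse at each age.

Use the ordinary ratio of second to first response. In whole-cell voltage clamp, that ratio can understate recovery because sucrose can raise access resistance and reduce large currents. Here, release is counted in the superfusate. No current passes through a pipette, so there is no resistance to measure or correct.

1. Subtract counter background and convert counts to disintegrations per minute. Sucrose and plain buffer samples may be counted with different efficiencies.

2. Add the activity in all fractions to that left on the filter, and express each fraction as a share of this total. This puts chambers containing different amounts of tissue on the same scale.

3. Align the fractions with the pulses, allowing for the delay through the tubing. Otherwise, some evoked release will be assigned to the baseline.

4. Estimate basal efflux around each pulse and subtract it, using the buffer-only chamber to confirm its time course. Label leaks continuously, and that leakage is not part of the response.

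5. Sum the evoked release over an equal window for each pulse. Unequal windows would favor one response.

6. Divide the second sum by the first for each chamber. Each sample then serves as its own reference for loading and initial response size.

7. Average replicate chambers for each animal, and compare ages using preparations run at the same temperature, flow rate and interval. These conditions affect measured recovery, and the animal is the independent unit.

8. Report the ratio as recovery of sucrose-evoked label release at the stated interval, together with the size of the first response. Reading it as an absolute fraction refilled would also require that the first pulse empties the pool and that replacement vesicles carry the same amount of label.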